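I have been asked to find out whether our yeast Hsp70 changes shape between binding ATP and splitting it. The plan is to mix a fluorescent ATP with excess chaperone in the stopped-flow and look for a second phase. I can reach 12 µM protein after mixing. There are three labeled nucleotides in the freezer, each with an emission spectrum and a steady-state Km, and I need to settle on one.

Neither brightness nor Km tells me whether the product stays bound. If it leaves, the lost fluorescence could cancel a small conformational rise. I will measure each labeled diphosphate's binding, fit kobs = kon[diphosphate] + koff, and calculate Kd = koff/kon. Among analogs that bind quickly and are cleaved, I want a product Kd well below 12 µM. Retention is roughly [E]/([E] + Kd), so 1 µM keeps about 90% bound. A shape change that limits cleavage will share its rate, so I will check that the phase persists with identically labeled ATPγS, after confirming negligible hydrolysis.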